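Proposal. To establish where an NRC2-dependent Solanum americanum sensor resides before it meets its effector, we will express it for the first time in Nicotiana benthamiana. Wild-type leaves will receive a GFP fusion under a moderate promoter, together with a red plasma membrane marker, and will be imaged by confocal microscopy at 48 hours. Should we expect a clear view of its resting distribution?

Review. Possibly, but you equate withholding the stimulus with being at rest, while surrounding the protein with unfamiliar partners. An ill-matched partner can be enough to start signalling. If that happens between your sensor and the host's NRC helpers, you will photograph dying cells, and could mistake collapsed cytoplasm or autofluorescence for the resting pattern.

Some transferred sensors activate N. benthamiana's NRCs with no effector, and moderate expression does not reliably prevent it. Watch the fusion alone for three days in wild-type and nrc2/3/4 leaves. If only wild type dies, image in the knockout with a donor helper. Try S. americanum NRC2, first showing that it causes no death alone or with the fusion. In adjacent patches, co-deliver fusion, helper and effector. These should die while the imaging patches stay healthy, confirming that the pairing is quiet but functional.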